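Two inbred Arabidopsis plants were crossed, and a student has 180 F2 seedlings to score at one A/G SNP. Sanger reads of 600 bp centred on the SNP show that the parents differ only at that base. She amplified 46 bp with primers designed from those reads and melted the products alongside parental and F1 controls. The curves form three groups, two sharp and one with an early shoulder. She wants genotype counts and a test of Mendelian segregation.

A homozygote yields one kind of duplex and hence one sharp transition. A heterozygote yields two alleles in proportions p and 1-p, which reanneal randomly to give a heteroduplex fraction of 2p(1-p). These less stable molecules produce the shoulder.

That shoulder can shrink misleadingly when one chromosome mismatches a primer, even at the 5' end, and so amplifies late. Here, the parental reads cover both primer sites and are identical there. Every F2 chromosome inherits those sites, so both alleles prime equally, p is about 0.5, and heterozygotes should share one shape with about 50% heteroduplexes in theory. Ordinary scoring is appropriate.

The student should normalise the curves, assign each sharp group to its matching parent, and call the group matching the F1 heterozygous.

Each F1 gamete carries either allele with probability one half, giving a 1:2:1 expectation, or 45, 90 and 45 seedlings. She then sums (observed - expected)²/expected over the three classes. With two degrees of freedom, a total above 5.99 indicates departure from Mendelian segregation at the 5% level.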